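An autophagy researcher would naturally assume that reporter spots accumulating under a degradation blocker all reflect cellular recycling. But I read that long exposures can shift counts even in mutants incapable of autophagy, possibly by disturbing other processes.

Similarly, aminooxyacetate, meant to stop bacteria making hydrogen sulfide, can increase their output. It probably inhibits related enzymes that consume the gas, while other producers carry on. In both cases, the response seems to include more than the advertised target.

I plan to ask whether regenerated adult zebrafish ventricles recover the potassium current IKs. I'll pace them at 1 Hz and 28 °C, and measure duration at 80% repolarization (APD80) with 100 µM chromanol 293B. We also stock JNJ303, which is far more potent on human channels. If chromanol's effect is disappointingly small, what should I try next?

Switching would mean choosing a blocker by the size of its response, which rewards any extra action pushing the same way. Extra milliseconds would be my surplus spots. Unlike the sulfide case, the error would exaggerate the target, and I could announce recovery in hearts lacking IKs.

Indeed, 10 µM JNJ303 prolongs APD80 by about 16%, more than chromanol, although its IC50 on zebrafish Kv7.1/KCNE1 exceeds 100 µM. That effect is probably off-target.

With no channel mutant to hand, I'll keep chromanol and test its behaviour. It should lengthen APD80 − APD25, and act more strongly after 30 minutes of IKr block with 10 µM E4031, kept in the bath. JNJ303 detectably meets neither requirement. I'll include uninjured hearts and time-matched controls, and credit recovery only if both signs appear.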